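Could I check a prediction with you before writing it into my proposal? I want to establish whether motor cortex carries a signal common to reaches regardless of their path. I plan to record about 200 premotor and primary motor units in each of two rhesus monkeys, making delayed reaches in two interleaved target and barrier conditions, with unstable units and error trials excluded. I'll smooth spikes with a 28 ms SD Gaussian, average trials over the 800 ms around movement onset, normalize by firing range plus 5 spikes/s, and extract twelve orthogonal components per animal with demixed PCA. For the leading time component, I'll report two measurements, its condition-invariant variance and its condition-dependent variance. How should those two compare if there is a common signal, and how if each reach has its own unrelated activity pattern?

A neuron passing from waiting to reaching changes its firing on both paths, whether or not it receives a shared signal. With only two conditions, its invariant part is simply the average of two traces, and its dependent part is half their difference. For unrelated traces of similar size, these have equal expected variance, so about half the population variance is labelled invariant by construction.

Demixed PCA then searches for projections that retain the average and suppress the difference. Smoothing with a 28 ms Gaussian leaves roughly ten independent time points in 800 ms, so the difference occupies only about ten of 200 available dimensions. It can be avoided while keeping most of the average. Held-out trials would not expose this, because each neuron repeats its own reach-specific patterns.

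Condition-invariant variance should therefore greatly exceed condition-dependent variance in the leading time component under both hypotheses, and the proposed comparison cannot establish a common signal. The proposal needs dozens of varied reaches, which lowers the chance invariant share to about one over the number of conditions. The component's size and purity should then be compared with identically analysed surrogates that preserve smoothness, such as data with unit identities shuffled independently within each condition.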